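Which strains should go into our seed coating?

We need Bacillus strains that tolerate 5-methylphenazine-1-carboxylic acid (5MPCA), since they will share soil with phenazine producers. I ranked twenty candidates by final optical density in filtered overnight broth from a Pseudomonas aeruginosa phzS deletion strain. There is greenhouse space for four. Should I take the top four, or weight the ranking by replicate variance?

Hold off on choosing. Deleting phzS doesn't reliably give 5MPCA-rich broth, so you may have ranked tolerance to other Pseudomonas products. Other groups' experience is mixed, which makes it worth checking yours for the 239.0815 ion by LC-MS.

For a better source, express phzA-G, phzM and a nucleotide-998 frameshift allele of phzS in E. coli K-12. Culture it overnight in LB at 30 °C, keeping selection if your candidates withstand the antibiotic. Filter, confirm production, and enhance activity with 5 mM dithiothreitol right before testing. Then rerank against identically treated empty-vector filtrate.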